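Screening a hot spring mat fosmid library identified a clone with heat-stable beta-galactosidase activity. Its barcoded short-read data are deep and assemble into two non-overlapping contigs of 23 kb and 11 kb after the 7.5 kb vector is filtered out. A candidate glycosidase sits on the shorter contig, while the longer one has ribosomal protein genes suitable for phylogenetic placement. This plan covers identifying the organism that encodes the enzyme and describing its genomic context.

Short reads cannot keep two identical fosmid backbones apart. A circle containing two backbones and two unrelated inserts therefore yields, after vector filtering, the same pair of contigs as one insert with an assembly break. The ribosomal genes can identify the enzyme's source only if we establish linkage. The 34 kb total does not do so, since circles of 41.5 kb and 49 kb both meet lambda's packaging limits of about 38 to 52 kb. Double constructs do occur, although their frequency is not established.

1. We will restreak the clone and use a single colony, because a mixture of clones can mimic two inserts.
2. In unfiltered reads from that colony, we will count contig ends joined to vector. One insert predicts two, and two inserts predict four.
3. We will calculate median vector depth over median insert depth, using only this clone's barcode. Values near one and two suggest one and two backbones. Coverage bias can distort the ratio, and neither this check nor the junction count has been validated, so the next steps will decide.
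4. The decisive evidence will be a circular long-read assembly that includes vector. Every backbone must be covered end to end by reads extending into unique sequence on both sides.
5. We will verify the map using an enzyme that cuts each backbone once and nothing else. One fragment indicates an ordinary fosmid and two indicate a double construct, provided their sizes total the assembled length.

A vector-free join, shown by reads or a sequenced amplicon, will justify extending the ribosomal taxonomy to the glycosidase. If backbones intervene, we will annotate and classify the inserts independently, treat terminal genes as potentially cut short by cloning, and express the candidate alone, since either insert might supply the activity.

Pending resolution, we will describe gene order within each contig and state that the pair could be one interrupted insert or separate fragments whose relationship in the mat is unknown.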